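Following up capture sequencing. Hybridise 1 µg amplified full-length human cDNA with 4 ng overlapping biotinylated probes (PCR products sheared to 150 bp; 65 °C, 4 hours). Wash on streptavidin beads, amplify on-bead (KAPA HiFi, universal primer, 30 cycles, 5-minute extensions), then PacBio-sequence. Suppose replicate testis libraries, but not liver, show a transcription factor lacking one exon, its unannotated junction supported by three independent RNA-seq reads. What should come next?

The obvious reading is a real exon-skipping isoform expressed in testis. Long reads show the exon missing from otherwise complete transcripts, the result replicates, and separate RNA-seq reads cross the same junction.

Could the on-bead PCR have built it? Overlapping probe fragments remain on the beads and could prime on cDNAs, and 30 cycles gives chimeras a chance to accumulate. However, such stitching joins molecules where they share sequence, so it mostly reshuffles existing junctions. It has little reason to delete exactly one exon, splice site to splice site, repeatedly in testis libraries. More decisively, the independent RNA-seq reads never met these probes. Three reads say little about abundance, but probe stitching cannot have produced them.

The isoform reading holds, so the next step is to characterise it. Run RT-PCR on uncaptured testis and liver RNA from additional donors with primers in the flanking exons, and Sanger-sequence the shorter band. Then quantify the skipped and included forms by junction-specific qPCR across a tissue panel, which will show whether the difference lies in splicing or in expression of the whole gene. Check whether skipping preserves the reading frame. A frameshift may trigger nonsense-mediated decay, while an in-frame loss could alter a DNA-binding, dimerisation or activation domain. If it encodes a plausible protein, clone both forms and compare their localisation and reporter activity, treating this as a real, candidate testis-enriched splice variant.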